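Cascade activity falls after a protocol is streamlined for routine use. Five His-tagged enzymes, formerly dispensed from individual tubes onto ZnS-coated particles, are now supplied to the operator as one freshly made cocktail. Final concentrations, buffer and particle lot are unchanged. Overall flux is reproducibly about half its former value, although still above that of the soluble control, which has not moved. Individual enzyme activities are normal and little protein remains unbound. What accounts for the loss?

Most likely, premixing has changed how the particles cluster. Multimeric enzymes carry several His tags and bridge particles. Binding is fast and tight, so the order of addition probably sets cluster size and which enzymes become neighbors. In a cocktail, everything still binds and remains active, but more intermediate escapes, which fits the unchanged soluble control.

The possibilities, likeliest first, are:

1. A favorable order has been lost, especially if the old additions followed the pathway. Start with buffer and particles, then add the enzymes in reaction order, about 10 minutes apart. This can give more flux than premixing, while reverse order can give less. It may not hold for every cascade, so check yours.
2. Enzymes are unevenly distributed, because a single dose binds before it disperses. Dilute the cocktail and combine it rapidly with an equal volume of particles.
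3. Clusters are oversized and restrict substrate access. Assemble at lower concentration or add the multimers in portions.

To distinguish these, use the same stocks to compare pathway order, its reverse, the original sequence if different, the current cocktail and the rapidly mixed dilute cocktail, matching total assembly time. Measure flux in triplicate and check size by light scattering or agarose gel. Rescue by ordered addition alone supports the first cause, rescue by mixing supports the second, and activity that pellets in a brief, gentle spin suggests the third.

For routine use, if order matters, return to separate additions and write their order and timing into the protocol. With quantum dots, also try adding a fifth of the particles before each enzyme, since fresh surface may raise flux further.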